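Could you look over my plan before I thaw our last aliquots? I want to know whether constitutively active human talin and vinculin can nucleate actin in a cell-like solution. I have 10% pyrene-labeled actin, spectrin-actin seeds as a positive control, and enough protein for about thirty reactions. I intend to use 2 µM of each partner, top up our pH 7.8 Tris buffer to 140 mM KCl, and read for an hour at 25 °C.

Topping up the salt is the customary way to imitate cytoplasm, but it can erase this pair's nucleation in a cool, alkaline buffer. Salt screens binding, while warmth and lower pH favor assembly. Your seeds would still work, making a false negative convincing.

1. Change all three variables at once. Use 37 °C, pH 7.0 and 100 mM KCl, with 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT. Set the pH warm, preferably with MOPS, and verify the cuvette temperature.
2. Find an actin concentration with a measurable lag, starting around 2 µM.
3. Record actin alone, each partner and the complex, titrating vinculin through the low micromolar range. Express maximum slopes relative to matched actin alone.
4. Reserve protein for an activity control at 25 mM KCl, pH 7.8 and 20 °C. Failure in both conditions points to poor protein or incomplete activation.
5. If the warm reaction works, step toward 150 mM KCl, since activity beyond 100 mM is uncertain.

Count filaments by TIRF microscopy to confirm nucleation. Before drawing conclusions about cells, add profilin, and expect much weaker activity.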